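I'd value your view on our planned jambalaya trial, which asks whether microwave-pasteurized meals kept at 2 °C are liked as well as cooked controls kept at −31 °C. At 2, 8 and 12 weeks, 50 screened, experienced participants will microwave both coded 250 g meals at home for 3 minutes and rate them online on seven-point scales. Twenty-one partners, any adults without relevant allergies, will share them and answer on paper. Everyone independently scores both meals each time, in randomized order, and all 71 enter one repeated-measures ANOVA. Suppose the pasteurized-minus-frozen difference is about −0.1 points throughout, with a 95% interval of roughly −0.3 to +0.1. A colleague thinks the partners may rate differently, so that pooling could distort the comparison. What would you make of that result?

Pooled liking tests were developed for ordinary consumers, and a repeated-measures comparison relies on each person using the scale consistently for both products. Partners meet that condition. Any generosity, harshness or effect of answering on paper applies to both meals and cancels in the difference.

Distortion requires partners to have a different preference between the meals. They make up about 30% of the panel, so concealing a half-point deficit among the main participants would require them to favour the pasteurized meal by roughly 0.85 points. Nothing about their recruitment suggests such a reversal. Sharing meals may correlate scores within households, but with only 21 pairs, even strong correlation would widen the interval by just a few hundredths on each side.

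The method also assumes comparable serving conditions. Three minutes heats a frozen meal much less than a chilled one, so controls should be thawed beforehand, as a common heating time would ordinarily imply.

The result supports similar liking through 12 weeks, with any average disadvantage for pasteurized jambalaya unlikely to exceed about 0.3 points on the seven-point scale. Pooling is reasonable, and reporting the difference separately for the 50 main participants would answer the colleague directly.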